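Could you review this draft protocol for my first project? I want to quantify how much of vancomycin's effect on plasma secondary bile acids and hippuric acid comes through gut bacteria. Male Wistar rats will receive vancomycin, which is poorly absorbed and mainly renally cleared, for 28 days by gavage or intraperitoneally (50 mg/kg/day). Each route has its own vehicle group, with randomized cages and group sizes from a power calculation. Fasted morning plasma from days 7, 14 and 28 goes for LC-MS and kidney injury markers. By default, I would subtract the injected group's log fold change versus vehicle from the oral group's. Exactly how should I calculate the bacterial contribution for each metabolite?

A plasma concentration reflects production, absorption and clearance together. Secondary bile acids depend on bacterial conversion and hepatic handling, while hippurate depends on partly microbial benzoate supply, glycine conjugation and renal secretion. A change in either can therefore arise in the bacteria or the host. Route-matched vehicles, randomized cages and fasted morning sampling deal with handling, allocation and timing, leaving the subtraction itself to examine.

Subtracting the injected response assumes that both routes produce the same host effect and that only gavage affects bacteria. The first assumption fails because oral vancomycin is barely absorbed, whereas injection gives substantial systemic exposure. Suppose, for illustration, that gavage lowers hippurate fourfold, a log2 change of −2, while injection impairs renal clearance and doubles it, a change of +1. Subtraction gives −3, an eightfold bacterial effect, by correcting for kidney damage the oral rats never had. Injury markers could flag this, but would not make the exposures comparable.

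The second assumption is also unsafe. Mainly renal clearance still allows some drug to reach the intestine, and a small fraction of a repeated dose could affect susceptible bacteria. A fall after injection could then be microbial too, and subtracting it would remove part of the effect being sought.

Poor absorption makes the oral comparison informative by itself. For each metabolite and day, the estimate should be the mean log2 concentration in orally treated rats minus that in oral vehicle rats, with its confidence interval from a mixed model accounting for cage and repeated sampling. This is the gut-mediated effect, most plausibly bacterial, although it cannot exclude direct action on the intestine or yield an exact percentage mediated.

The subtraction risks bias in either direction and should be dropped, with the injected comparison reported separately. Two checks support that reading: plasma vancomycin to confirm negligible systemic exposure after gavage, and faecal bacterial profiling in all groups before any injected response is called independent of bacteria.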